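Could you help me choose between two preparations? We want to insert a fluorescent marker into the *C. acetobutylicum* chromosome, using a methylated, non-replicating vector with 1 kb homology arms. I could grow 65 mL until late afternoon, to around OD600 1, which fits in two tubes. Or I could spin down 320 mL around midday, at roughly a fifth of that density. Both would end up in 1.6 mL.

Those preparations contain similar numbers of cells, but at different stages of growth. Equal numbers needn't mean equal performance, since cells from a young culture may admit DNA more readily, although that explanation is untested. Any such difference counts most when uptake must be followed by a second rare event.

For you, that event is recombination. Even good cells give only about 10–20 integrants, so the afternoon batch could easily give none, and send you off redesigning sound homology arms.

Take the larger culture, and harvest by the reading, at OD600 0.2–0.25, whatever the clock says. Wash twice in ice-cold anaerobic sucrose-phosphate buffer, add DMSO to 10% after resuspending, and use at least 10 µg of vector per 590 µL. Let the cells recover for four hours or more. The advantage hasn't appeared consistently across laboratories, so pulse one portion with a methylated replicating plasmid. You're hoping for around a million transformants per microgram. If it's nearer a thousand, recheck harvest density and methylation before trusting an empty integration plate.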